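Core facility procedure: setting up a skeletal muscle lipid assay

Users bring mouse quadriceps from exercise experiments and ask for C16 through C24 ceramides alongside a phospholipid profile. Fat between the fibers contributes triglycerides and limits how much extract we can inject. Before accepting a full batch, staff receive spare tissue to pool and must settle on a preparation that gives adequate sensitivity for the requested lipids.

1. Extract the pool with deuterated ceramide and other class-matched standards present, so that they share later losses. Dry nine portions, each representing about 3 mg of muscle.
2. Prepare methanol with 0%, 2% and 5% water by volume, measuring precisely. Small differences strongly affect ceramides across the chain-length range while barely affecting phospholipids.
3. Give three portions each solvent, using 1 mL plus 2 mL of hexane. Vortex for 30 seconds three times, then centrifuge for five minutes to obtain clean layers.
4. Quantify both phases, because methanol alone cannot show absolute recovery. After correcting for response and dilution, calculate f = methanol amount/(methanol amount + hexane amount). Check that standards and native lipids agree.
5. Select the lowest water level giving acceptable fat removal, which will probably be 2%. Dry methanol lets fat through. Against that baseline, budget for a quarter less ceramide at 2%. Standard 95% methanol forfeits more than half for little extra cleanup.
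6. If ceramides remain too weak, re-extract the hexane with fresh methanol phase. Two equal extractions theoretically recover 1 − (1 − f)², but remeasure triglycerides, since carryover may rise.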